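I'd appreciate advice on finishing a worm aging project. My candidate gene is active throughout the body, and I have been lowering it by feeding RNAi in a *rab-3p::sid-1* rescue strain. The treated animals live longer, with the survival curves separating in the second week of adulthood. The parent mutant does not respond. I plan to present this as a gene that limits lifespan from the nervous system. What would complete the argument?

Ordinarily one reads the tissue off the promoter's label, which assumes that the label holds for life. Yet *rab-3* can drive gut expression from roughly day 5 of adulthood, before your curves separate. The parent mutant lacks the construct and cannot test this.

Cross a broadly expressed fluorescent reporter into your strain, feed RNAi against it, and compare neuronal and intestinal signal with empty-vector controls on days 1, 5, 10 and later. Silencing that remains neuronal supports your claim. If the gut responds, or you have not checked, keep both tissues as candidates.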